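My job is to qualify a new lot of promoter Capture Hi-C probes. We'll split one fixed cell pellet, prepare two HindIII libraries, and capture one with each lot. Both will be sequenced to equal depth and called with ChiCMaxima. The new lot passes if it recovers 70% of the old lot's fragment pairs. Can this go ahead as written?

Biological variation would be the obvious worry, but a single pellet disposes of that. What remains is a pass mark that assumes a repeat measurement will return identical coordinates. Small random draws from one distribution often peak in slightly different places. These libraries are two such draws of ligation products, so even identical probes could fail, and I'd be returning a good lot.

The criterion has to change. Exact fragment agreement between good replicates runs from under 10% with ChiCMaxima to around half with GOTHiC, whose higher figure is no guarantee of better loops. Findings differ among labs, so I need a local baseline from a second old-lot library. I'll use the same-bait nearest-call distances between the two old-lot libraries to choose a tolerance, starting from 20 kb. It won't distinguish neighbouring enhancers, which this test doesn't require. Then I'll judge old against new by how it compares with old against old, recording both exact and tolerant rates.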